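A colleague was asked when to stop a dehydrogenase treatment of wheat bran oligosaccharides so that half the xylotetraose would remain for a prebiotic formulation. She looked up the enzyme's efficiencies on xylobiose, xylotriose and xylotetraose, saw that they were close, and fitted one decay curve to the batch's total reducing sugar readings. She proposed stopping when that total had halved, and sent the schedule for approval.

This schedule could leave much less xylotetraose than intended. Similar individual efficiencies do not ensure equal consumption in a blend, and total reducing sugar cannot reveal whether long chains went first. Such a bias is established for only one enzyme, so check it here. Rerun the actual feed under process conditions, measuring each sugar and acid chromatographically throughout partial conversion and verifying each chain length's balance. With f as the fraction converted, ln(1 − f_tetraose)/ln(1 − f_biose) should stay near one if her assumption holds. Set the stopping time from xylotetraose's own curve in that mixture.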